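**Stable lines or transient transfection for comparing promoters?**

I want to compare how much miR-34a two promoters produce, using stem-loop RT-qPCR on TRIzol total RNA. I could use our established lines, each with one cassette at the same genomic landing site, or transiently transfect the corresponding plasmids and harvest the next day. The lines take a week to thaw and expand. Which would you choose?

**Best answer**

Position effects are the standard objection to stable lines, but your shared landing site removes that difference.

Look instead at how much coding material each approach leaves in the sample. An assay that partly responds to the input as well as the output acquires a background, and a background common to two groups shrinks their ratio.

Transient transfection leaves plentiful plasmid, which survives TRIzol and could make a weak promoter look nearly as good as a strong one. Single genomic copies should contribute far less, so thaw the lines.

Stem-loop assays can read precursor-encoding DNA as miRNA. A negative no-RT reaction is no assurance, since most of this signal needs reverse transcriptase, which probably copies the DNA. Even with the lines, give each 5 µg of RNA 4 units of RNase-free DNase I for an hour at 37°C, then inactivate at 75°C for 10 minutes with 5 mM EDTA. Assay a mock-treated aliquot alongside. Drop the digestion only if normalised results match, particularly for the weaker promoter.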